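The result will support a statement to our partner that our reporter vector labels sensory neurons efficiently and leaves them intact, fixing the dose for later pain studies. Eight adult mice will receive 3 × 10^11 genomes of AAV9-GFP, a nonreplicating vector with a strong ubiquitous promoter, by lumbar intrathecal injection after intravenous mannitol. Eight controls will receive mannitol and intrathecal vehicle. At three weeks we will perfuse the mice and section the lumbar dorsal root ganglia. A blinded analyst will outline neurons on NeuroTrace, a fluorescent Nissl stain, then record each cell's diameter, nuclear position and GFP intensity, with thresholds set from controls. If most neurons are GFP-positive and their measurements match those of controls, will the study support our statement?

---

Every measurement here comes from a cell that is still present at three weeks and stains well enough to be outlined. Can those cells speak for all the neurons that were there on injection day? Only if the vector hasn't changed which ones get counted.

Is there reason to think it might? AAV9 in spinal fluid reaches dorsal root ganglia readily, and heavy expression from a strong promoter can injure or kill sensory neurons without any viral replication. Injured neurons also disperse their Nissl substance, which is what NeuroTrace stains. The worst affected cells could therefore be faint or gone. Suppose 100 neurons include 80 transduced ones, and 20 of those drop out. The analyst finds 60 positives among 80, or 75%, all potentially normal in appearance, although a fifth of the population is missing. Blinding cannot recover them.

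Wouldn't diameter or nuclear position give it away? They might reveal swelling or eccentric nuclei in cells caught partway through injury, or a strongly size-selective loss. But diameters vary widely, loss across sizes barely shifts the distribution, and a stressed neuron can keep its shape.

What about the procedure itself? Both groups receive mannitol and a lumbar injection, so those are controlled. Autofluorescence could mimic GFP, but thresholds from controls handle that, and I would trust a clear majority of positives as efficient labeling of the remaining neurons.

As designed, then, the study would support efficient labeling but not the claim that neurons are left intact. I am confident of that gap, though much less sure that this dose actually causes damage. Before fixing it for pain studies, where sensory injury could alter the outcome itself, I would make two additions in the same mice. Estimate total neurons per level-matched ganglion stereologically, using an independent marker such as HuC/D, and stain for ATF3 to detect injured survivors. Tell the partner the neurons appear intact only if counts exclude meaningful loss and ATF3 stays near control levels.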